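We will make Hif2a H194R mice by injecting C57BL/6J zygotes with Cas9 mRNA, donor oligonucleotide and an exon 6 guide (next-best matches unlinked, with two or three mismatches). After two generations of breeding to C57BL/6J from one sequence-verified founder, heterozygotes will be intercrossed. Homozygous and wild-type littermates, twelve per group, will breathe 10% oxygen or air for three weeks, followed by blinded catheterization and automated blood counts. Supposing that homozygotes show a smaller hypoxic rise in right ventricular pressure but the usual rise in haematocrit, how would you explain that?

The most likely explanation is that H194R partly reduces HIF-2α function, enough to blunt the pulmonary vascular response to hypoxia while leaving enough activity for red cell production.

HIF-2α promotes the vasoconstriction and arterial remodelling that raise right ventricular pressure, and it also drives renal erythropoietin. These outputs need not be equally sensitive to a partial loss. Erythropoietin is under feedback control, so a weaker response can still bring haematocrit to the usual level over three weeks. The matching haematocrits also argue against lower blood viscosity as the reason for the lower pressure.

Could a Cas9 mutation elsewhere be responsible? It would have to arise despite the mismatches, persist through two backcrosses and then track with the Hif2a genotype. Because the closest matching sites are unlinked, any surviving mutation there would be distributed independently among homozygous and wild-type littermates, making it a very unlikely cause. The phenotype can reasonably be assigned to H194R, although these measurements do not identify the molecular step or cell type affected.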